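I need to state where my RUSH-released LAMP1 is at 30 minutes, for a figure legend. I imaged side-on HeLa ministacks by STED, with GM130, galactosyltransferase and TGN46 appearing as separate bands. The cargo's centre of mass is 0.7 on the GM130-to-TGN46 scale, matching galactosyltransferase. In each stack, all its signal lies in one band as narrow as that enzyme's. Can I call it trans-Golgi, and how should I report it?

Yes, call it trans-Golgi. A centre of mass misleads when cargo is split between the cis face and the trans-Golgi network, putting the average between them. Your images resolve those compartments and show a single narrow band, so the number reflects a real location.

Report the mean position and its spread across cells, give the galactosyltransferase value alongside, and include a representative profile. Word the legend as localisation at 30 minutes. Different labs get different results for cargo distributions, so check that the position holds across your usual replicates.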